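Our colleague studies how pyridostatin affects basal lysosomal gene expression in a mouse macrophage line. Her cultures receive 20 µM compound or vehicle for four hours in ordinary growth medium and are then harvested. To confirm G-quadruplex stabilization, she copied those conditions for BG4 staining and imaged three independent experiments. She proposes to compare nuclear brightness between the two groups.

Her plan is sound. Copying a functional assay can mislead when macrophages receive LPS before or alongside pyridostatin, because that can remove the BG4 increase from an active ligand. Her cultures are never stimulated, so her design already compares ligand alone with vehicle.

She should proceed by measuring intensity per nucleus and dividing the treated mean by the control mean within each experiment. Consistent ratios above one would support stabilization at her working dose. Whether that stabilization drives any change in lysosomal genes remains a separate question.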